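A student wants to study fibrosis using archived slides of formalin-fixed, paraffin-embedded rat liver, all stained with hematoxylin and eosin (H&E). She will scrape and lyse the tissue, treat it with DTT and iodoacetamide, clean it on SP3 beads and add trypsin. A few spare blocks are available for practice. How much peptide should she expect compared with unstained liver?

**What yield is likely?** It may be much lower. In fixed, H&E-stained human brain, reducing and alkylating before bead clean-up loses up to 80%. In liver, that is a risk to check.

**Would protein counts reveal it?** No. Injecting equal peptide amounts hides the loss.

**How can she find out?** She should split matched stained and unstained lysates between her planned order and washing on the beads before reduction and alkylation, then measure peptide from equal tissue amounts. If stained yield falls short only in her planned order, she should wash first.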